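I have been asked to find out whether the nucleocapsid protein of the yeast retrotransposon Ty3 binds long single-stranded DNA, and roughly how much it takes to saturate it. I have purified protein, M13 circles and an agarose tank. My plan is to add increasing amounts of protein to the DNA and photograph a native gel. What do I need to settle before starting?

First I need to decide what counts as a shift. My instinct is to look above free DNA, but HIV-1 NCp7 compacts dilute M13 circles in magnesium and makes them run faster in 1% agarose. Its smears and well signal are aggregates. That is established for NCp7 and for low ratios of NCp9. Whether the Ty3 protein does the same is my question to answer, so I must read both sides of the free band.

I'll use 1 ng/µL circles, about 3 µM nucleotides, and titrate through saturation, taking NCp7's one protein per 8–10 nucleotides as a starting guide. The buffer will be 20 mM Tris-HCl pH 7.4, 100 mM NaCl, 1 mM MgCl₂ and 1 mM DTT. Every tube gets 30 minutes at 37 °C, including one without protein.

Then I'll split every sample, free DNA too, and give one half SDS and proteinase K. The halves go side by side on a 25 cm, 1% agarose gel in 0.5× TBE, at 3 V/cm for 17–18 hours at room temperature, with staining afterwards.

If a fast band goes back to the free position once the protein is digested, I'll count it as a shift. Calling it compaction would take a size measurement by light scattering. If it stays fast, I'll look into degradation or lasting refolding. If bands only slow down, I'll score retardation for these conditions. If I get nothing but trailing smears or bright wells, I'll dilute protein and DNA together and try again. If nothing moves, I'll test binding another way, perhaps by fluorescence anisotropy, because shrinkage can cancel the slowing from added protein.

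So I'll book the long tank, allow two lanes per sample, and image each lane from the well to far beyond the free band.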